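Enlarge a small head's brain scan to fit a template, and the striatum, a deep brain structure, comes out oversized. Averaging a fixed number of its brightest voxels then samples only the core, so tracer binding reads too high.

Searches for excitatory connections between neurons suffer similarly. Their scores reward any predictability, including one cell's firing predicting another's silence, so unconnected pairs reach the top. Both numbers rise with something besides their target.

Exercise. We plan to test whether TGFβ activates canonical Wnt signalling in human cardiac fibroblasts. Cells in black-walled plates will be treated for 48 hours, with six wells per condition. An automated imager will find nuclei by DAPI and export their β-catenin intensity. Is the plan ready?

Solution. Nuclear intensity corresponds to the binding or connection score, and overall β-catenin content to head size or predicted silence. If treated cells hold more protein, the imager will overstate activation, so the plan needs changing.

In intestinal fibroblasts, TGFβ can boost β-catenin cell-wide, nuclear and "active" pools alike, without switching on canonical transcription. Published results are mixed, so cardiac cells need their own check. Add a whole-cell stain and secondary-only wells, and export each cell's background-subtracted nuclear:cytoplasmic ratio with both intensities. Add APC knockdown and non-targeting wells too. Knockdown should increase the ratio, whereas TGFβ may brighten nuclei yet slightly reduce it. Verify the interpretation by measuring AXIN2 expression.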